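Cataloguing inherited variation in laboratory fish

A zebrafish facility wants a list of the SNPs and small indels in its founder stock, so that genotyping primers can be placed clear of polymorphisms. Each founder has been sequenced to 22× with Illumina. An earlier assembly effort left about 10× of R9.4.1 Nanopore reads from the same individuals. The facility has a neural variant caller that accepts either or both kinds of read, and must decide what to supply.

Additional reads do not always add accuracy. At 22×, short reads already determine most genotypes. A thin layer of noisy long reads brings in marginal candidates and competing indel alleles, particularly in homopolymers and short tandem repeats. A network can be misled by these even after training on the same coverage combination. The benefits are confined to a small share of the genome, so total error may roughly double. This facility should start with Illumina alone.

The general procedure begins by measuring depth on each platform and adopting the stronger single-platform callset as a baseline. Depth then governs the main choice.

| Illumina coverage | Starting decision |
|---|---|
| Under about 15× | Combine, even with only 10× Nanopore. |
| About 20× | Combine only with about 20× Nanopore or more. |
| About 30× | Combine only with about 30× Nanopore. |
| About 50× | Expect no overall benefit from combining. |

The purpose of the catalogue refines this decision. Once Illumina exceeds roughly 15×, genome-wide indels are best taken from it alone, even where Nanopore improves SNPs. Duplicated and poorly mappable regions can benefit for both variant types when each platform reaches about 30×, although shallower data may not deliver this. Mixing callsets by region or type is reasonable only after separate validation.

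The last step is to verify the choice. Select an individual with trusted genotypes that played no part in training, and subsample its reads to the working depths. Produce two single-platform callsets and a joint one. Evaluate SNPs and indels separately, overall and in homopolymers, tandem repeats and duplications, using

error ratio = (1 − joint F1)/(1 − baseline F1).

Only a ratio below one for the required variants justifies combining.

The table is an approximation drawn from limited human evidence, and outcomes differ among laboratories. Readers should run this verification for their own species, chemistry and caller.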